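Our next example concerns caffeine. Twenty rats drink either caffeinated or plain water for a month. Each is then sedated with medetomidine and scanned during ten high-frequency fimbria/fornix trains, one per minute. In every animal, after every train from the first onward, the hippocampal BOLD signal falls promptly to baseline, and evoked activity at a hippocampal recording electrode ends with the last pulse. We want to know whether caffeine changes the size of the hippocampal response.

Ordinarily we would average each group and compare, and the weakness of doing so is that it can blend two kinds of session. With stimulation like this, roughly half of rats often show a first hippocampal response that lingers long after the train, probably because of afterdischarges. Their late hippocampal responses are larger too, so an uneven share of them can pass for a treatment effect. When that happens, you sort sessions by the first response and compare within a class.

But recall what these twenty animals did. Every first response recovered promptly, and the electrode showed no discharge outlasting the stimulus. We have a single state. Any dividing line would be arbitrary and would only cost us power.

So go ahead and keep all the rats together. Express each response as 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline. Average the stable trains, five to ten, to get one value per rat. Then compare caffeine with water using an ordinary two-sample test, and report the difference with its confidence interval.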